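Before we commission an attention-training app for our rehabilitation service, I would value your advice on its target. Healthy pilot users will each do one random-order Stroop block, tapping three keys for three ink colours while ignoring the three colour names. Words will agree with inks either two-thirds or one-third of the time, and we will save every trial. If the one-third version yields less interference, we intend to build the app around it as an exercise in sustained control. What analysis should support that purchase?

Less interference needn't mean more control. In a first block of three-colour keypress Stroop, this difference vanishes once you account for whether each word needed the same key last time. Accounting for the previous trial's congruency leaves about half. Other labs' results are mixed, so let your pilot decide.

Before removing trials, mark each word +0.5 if its last appearance, however early, required the current key, and −0.5 if not. Model response times with multilevel `congruency * version`, with and without that mark, on identical trials. If the interaction shrinks to a precise near-zero, don't commission the app on this evidence.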